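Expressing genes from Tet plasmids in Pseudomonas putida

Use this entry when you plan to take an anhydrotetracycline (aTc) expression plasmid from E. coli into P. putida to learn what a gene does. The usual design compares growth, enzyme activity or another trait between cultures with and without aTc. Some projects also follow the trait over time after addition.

1. Build a GFP version of the same cassette and backbone first. At least one TetR/PtetA cassette controlled by aTc in E. coli barely turns off at all in an EM42-derived strain, even on low-copy RK2. Other Tet designs do regulate in P. putida, and results depend on whose lab and construct you consult.
2. Transform your own strain and E. coli, keeping three independent clones of each. E. coli serves to show that the plasmid and aTc work.
3. Incubate each with and without 0.5 µM aTc for 2 h. Include empty-vector cells, because the two treatments alone cannot distinguish always on from always off.
4. Read fluorescence per OD, remove each host's background and calculate induced divided by uninduced. A switch goes from near background to bright. Bright uninduced cells make an unreliable control, and with a ratio near 1 they are always on.
5. Keep an always-on cassette if constant expression suits the project, using empty vector as the control. If timing matters, try replacing or retuning the regulator, and adopt only a version that passes these steps.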